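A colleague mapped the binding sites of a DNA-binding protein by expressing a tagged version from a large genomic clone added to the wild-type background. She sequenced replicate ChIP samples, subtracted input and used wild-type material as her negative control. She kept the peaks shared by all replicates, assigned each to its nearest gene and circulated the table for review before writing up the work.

Only the tagged samples carry the clone, and its reads all align to its source region. Extra copies can enlarge background differences even after subtraction, and replicates repeat the error. That small region may contribute around a quarter of a short list, although the evidence is thin, so she should count her own calls there.

She should remove the clone's entire span, flanking genes included, and derive the motif from what remains. Individual peaks may return on independent evidence, such as a strong, locally uncommon motif at a distinct summit. Gene assignment should then be repeated.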